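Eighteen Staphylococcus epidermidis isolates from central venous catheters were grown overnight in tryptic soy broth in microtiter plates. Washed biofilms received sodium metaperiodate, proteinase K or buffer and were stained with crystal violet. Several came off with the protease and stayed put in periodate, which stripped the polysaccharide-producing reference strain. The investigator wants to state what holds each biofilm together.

Crystal violet reports what remains attached, so a reagent registers only if it breaks the film's cohesion. Periodate opens sugar rings without cutting the backbone, which probably explains why films dependent on poly-N-acetylglucosamine (PNAG) can survive it. Survival therefore cannot show that PNAG is dispensable, and the reference strain demonstrates only its own susceptibility. Protease sensitivity does not close the gap, because a film needing two polymers falls when either is cut.

It follows that PNAG itself must be cleaved. Treat parallel wells with dispersin B (20 µg/ml, 30 minutes, 30°C) or matched buffer. From blank-corrected absorbances, removal is 100 × (1 − treated/control) percent. Judge it against replicate scatter and known PNAG-dependent and PNAG-independent strains.

Detachment establishes PNAG dependence, and detachment by both enzymes means a mixed matrix. Reserve "protein-dependent, PNAG-independent" for films that only the protease removes and that are negative on an anti-PNAG dot blot.

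Some laboratories encounter no periodate resistance, so check locally for blot-positive films that survive periodate but yield to dispersin B.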